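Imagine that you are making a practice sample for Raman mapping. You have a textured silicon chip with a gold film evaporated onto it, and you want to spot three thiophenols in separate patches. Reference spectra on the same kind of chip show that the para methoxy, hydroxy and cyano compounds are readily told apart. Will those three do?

A hasty answer would reject methoxy and hydroxy, and lose two usable reporters. Their bad reputation comes from citrate gold in suspension. There, thiols displace charged citrate, electron-donating substituents leave too little repulsion, and the particles clump, so you shortlist by positive Hammett constant before considering spectra. But our gold is a film fixed to silicon. It has no free particles to collide or settle. Choose in the ordinary way, then, by strong and distinguishable bands. Spot all three compounds, rinse away the excess and collect your map.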